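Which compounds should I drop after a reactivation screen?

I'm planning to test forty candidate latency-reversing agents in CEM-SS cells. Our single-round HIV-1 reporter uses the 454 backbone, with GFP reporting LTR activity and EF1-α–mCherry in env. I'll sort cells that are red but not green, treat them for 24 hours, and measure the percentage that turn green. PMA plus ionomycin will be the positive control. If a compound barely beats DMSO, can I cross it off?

Best answer: Only once you know the reporter can respond properly. Your cassette sits between the tat/rev coding exons, and 454 reporters built that way have low tat/rev RNA and reduced activity. Too little Tat holds CEM-SS cells latent, while too little Rev restricts output after stimulation. A useful compound could therefore look like a failure. The 454 LTR also favors latency, so the size of your silent population won't tell you how much the cassette contributes.

Experience varies from lab to lab, which is why you should measure your own construct:

1. Transfect the reporter into one set of wells and unmodified parent plasmid into another, under identical conditions.

2. Extract RNA, remove plasmid DNA with DNase, and include no-RT controls. Run RT-qPCR for total spliced tat/rev, tat alone, rev alone and gag.

3. Divide each spliced RNA quantity by gag and compare reporter with parent. If they're similar, keep your vector. If the reporter is much lower, put the cassette downstream of the second coding exons and measure again. Look at rev as well as the total, because it can lag behind.

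4. Titrate the vector you settle on, plotting the green share of infected cells against total infection. More inoculum means a smaller latent fraction in unstimulated CEM-SS cells, so any comparison of old and new vectors must be made at matched total infection.

5. Infect one culture, sort it, and divide those cells among the compounds, DMSO and your positive control. A single inoculum is enough here, because every well starts from the same infection.

Don't substitute a Tat add-back for the first three steps. Extra Tat boosts active infection wherever the cassette is, so it cannot diagnose bad placement.

If the RNA matches the parent's, run the screen and set aside compounds that repeatedly do nothing. If it is much lower, keep all forty until you can test them with the rebuilt reporter.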